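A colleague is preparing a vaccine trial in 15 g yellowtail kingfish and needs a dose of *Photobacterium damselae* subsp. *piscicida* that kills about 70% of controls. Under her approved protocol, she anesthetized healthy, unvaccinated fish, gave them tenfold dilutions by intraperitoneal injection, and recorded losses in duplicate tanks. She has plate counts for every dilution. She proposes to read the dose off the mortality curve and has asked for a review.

Titrating the dose is standard practice, but it can fail when intact kingfish are briefly bathed. The bacterium seems to cross their skin and mucus poorly, leaving mortality low and erratic even at 10⁷ CFU/mL. Such baths call for a 1–2 mm tail cut under anesthesia beforehand. Her fish were injected, however, so the needle has already carried the bacteria past that barrier, and mortality should follow dose. No cut is needed. She should check that the duplicate tanks agree, choose the dose nearest 70% mortality, and proceed as proposed.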